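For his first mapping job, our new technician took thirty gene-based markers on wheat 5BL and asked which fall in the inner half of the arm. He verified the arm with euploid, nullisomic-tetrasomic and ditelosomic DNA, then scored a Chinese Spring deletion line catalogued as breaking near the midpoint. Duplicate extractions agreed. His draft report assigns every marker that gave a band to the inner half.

Run those positives on lines that have lost less of 5BL, and accept as proximal only the ones present in all of them. Use two independent lines at minimum, with one broken slightly past the midpoint.

The reason is that true terminal deletions nest: whatever survives a large loss must survive a smaller one. The draft assumes this structure without testing it. Banding can overlook a distal segment rejoined to the broken end, such as the one in 4AL-13, and genes on it would pass as inner genes. Agreement between extractions says nothing about this, since both contain the same chromosome.

Reading from the midpoint line outward, present/present/present supports his call. Present/absent/absent suggests a retained fragment, and the marker probably lies beyond both added breakpoints. He should repeat a solitary exception and give a recurring one its own bin.

If the two added lines consistently disagree with their catalogue order, he should swap them, as fraction lengths are only estimates. The report can go out after a comparison with the reference assembly.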